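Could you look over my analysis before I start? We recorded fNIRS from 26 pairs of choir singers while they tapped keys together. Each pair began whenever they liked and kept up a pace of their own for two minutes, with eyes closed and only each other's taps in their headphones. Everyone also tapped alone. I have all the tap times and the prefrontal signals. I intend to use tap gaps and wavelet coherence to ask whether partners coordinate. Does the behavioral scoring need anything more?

Your ordinary analysis suits this design.

Scoring needs special care when partners press after a shared cue and win whenever their response times differ by less than (RT1 + RT2)/8. Two people reacting at full speed then land close together without attending to each other. The remedy in that game is to narrow the margin smoothly for fast responses and to warn that speed makes the task harder, while keeping the formula private.

Your singers set their own pace and hear only each other. They have no external cue to race after, so a speed penalty has nothing to correct. Proceed as follows.

1. Confirm that both keys and both recordings share a clock, and mark missed or doubled taps.
2. Match each tap to the partner's nearest tap, and summarize the absolute gaps for each pair. Report tempo too, because faster tapping puts the nearest tap closer by chance.
3. Express each gap as a fraction of the tapping interval, and examine how steady that fraction remains over the recording.
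4. Repeat these calculations for artificial pairs of singers who never tapped together, matching their tempos as closely as you can. Real partners should hold a steadier relationship.
5. Clean the optical signals as usual, and choose the coherence band from the spectrum averaged over all conditions.
6. Compare coherence during joint and solo tapping, subtracting the artificial pairs' coherence to reduce effects of simply doing the same task. Treat the pair as the unit of analysis.

Results from synchrony tasks are mixed across labs, so check in your own recordings that real partners beat artificial ones before describing the timing as coordination.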